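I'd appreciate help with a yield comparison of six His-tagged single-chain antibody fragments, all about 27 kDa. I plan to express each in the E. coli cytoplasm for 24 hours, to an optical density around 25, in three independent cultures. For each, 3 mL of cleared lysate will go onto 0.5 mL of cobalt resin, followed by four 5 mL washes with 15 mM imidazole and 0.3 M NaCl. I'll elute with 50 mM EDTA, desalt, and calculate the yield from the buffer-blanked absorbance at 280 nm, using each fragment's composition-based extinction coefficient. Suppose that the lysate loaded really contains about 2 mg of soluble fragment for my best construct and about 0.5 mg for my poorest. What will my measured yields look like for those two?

Cobalt resin binds a run of histidines well but holds most E. coli proteins weakly, and it is generally more selective than nickel. Your washes total 40 bed volumes, with enough imidazole and salt to remove most loosely bound material. Half a millilitre of resin typically holds a few milligrams of tagged protein, so both loads should fit. EDTA releases the protein by stripping the metal, and desalting removes the cobalt–EDTA complex before you read the absorbance.

Since absorbance at 280 nm counts any protein, the question is whether enough host protein survives to matter. After those washes I would expect roughly tens of micrograms, perhaps 0.1 mg. Antibody fragments of this kind also absorb nearly twice as strongly per milligram as average proteins, so that background would register as only about 0.05 mg or less. That is around a tenth of your poorest yield and a few percent of your best. Seriously blurring the comparison would take something approaching a milligram of contaminant, which is unlikely under these conditions.

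Your measured yields should therefore be close to the true amounts, less ordinary losses during washing and desalting. As rough estimates, expect 1.5 to 1.9 mg for the best construct and 0.35 to 0.5 mg for the poorest. The difference will remain about fourfold and should stand well clear of the variation among your three cultures.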